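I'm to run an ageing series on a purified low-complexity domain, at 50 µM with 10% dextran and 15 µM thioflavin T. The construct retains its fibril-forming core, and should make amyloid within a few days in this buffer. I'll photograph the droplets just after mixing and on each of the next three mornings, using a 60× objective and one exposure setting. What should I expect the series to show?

It's tempting to sketch dark spheres turning into bright, spiky ones. But I'd be using the look of a compartment to report on molecular order throughout a sample. Those are different properties, and if something besides order can produce the signal, they needn't move together.

So the first picture should already glow, probably because the viscous interior hinders the dye's rotation. I can't deduce the later ones. They may brighten, but condensates can also stay round and look equally bright all through amyloid formation. That is known only by eye, for one protein, and has no established explanation. Still, four matching pictures wouldn't surprise me, and reading them as a failed reaction could mean missing the whole conversion.

Where I do expect conversion to show is in fluorescence from the whole sample. I'll put the same mixture in a sealed plate at constant temperature and read it every quarter of an hour from mixing, at 440 nm excitation and 485 nm emission. My number will be the half-time, when the blank-corrected signal has covered half the distance from fresh condensates to plateau. I'll also make negative-stain grids at the start and end, and check by electron microscopy that any rise comes with new, unbranched fibrils.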